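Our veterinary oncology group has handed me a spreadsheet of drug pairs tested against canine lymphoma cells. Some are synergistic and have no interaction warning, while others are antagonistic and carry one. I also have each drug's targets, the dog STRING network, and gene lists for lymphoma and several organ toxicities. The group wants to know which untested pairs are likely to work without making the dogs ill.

My first thought is to compute separation, s = d_AB − (d_AA + d_BB)/2, from mean nearest-neighbor path lengths, and penalize pairs near toxicity genes. That could discard our best candidates. In human cancers, synergistic pairs without warnings tend to sit closer than antagonistic, flagged pairs to both disease and toxicity genes. Perhaps their targets are more numerous or central, but that is untested. I can check with unrelated gene sets and random targets matched for number and degree, without assuming that correction will turn closeness into risk.

What I need to know is which genes the targets preferentially reach.

1. I will keep STRING edges scoring above 400 and seed each pair's pooled targets.
2. I will iterate p ← 0.5Wp + 0.5p₀ to convergence, where W is the normalized adjacency matrix and p₀ is uniform over the seeds.
3. I will sort the non-seed probabilities and keep genes above the elbow, the point farthest from the line joining the curve's ends.
4. I will run positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes, saving normalized scores.
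5. I will compare the groups by rank-sum tests in both directions. I expect more disease enrichment in synergistic pairs, and more general toxicity and liver injury enrichment in adverse ones. Cardiotoxicity and neurotoxicity may stay reversed, so I will inspect their overlap with lymphoma genes.
6. Within training folds, I will select sets that differ as expected and choose cutoffs maximizing balanced accuracy. Disease sets vote +1 above the cutoff and −1 below, and toxicity sets vote oppositely. After averaging within each category and then across both, I will call positive scores effective.

These directions may not carry over to dogs, so I need to check specificity on held-out pairs. Even with human data, about half of new adverse pairs may slip through. My labels also confound synergy with safety, so a good score cannot establish that a pair is safe.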